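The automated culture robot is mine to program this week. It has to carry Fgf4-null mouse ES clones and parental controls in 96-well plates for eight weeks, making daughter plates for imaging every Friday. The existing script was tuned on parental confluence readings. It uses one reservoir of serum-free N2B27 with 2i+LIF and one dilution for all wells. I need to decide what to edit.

The mutants need their own reservoir. Over weeks in serum-free 2i+LIF, Fgf4-null cells can slow severely even with MEK already inhibited, and a fixed dilution would gradually empty their wells. I will maintain them on fibronectin in 2i+LIF plus 10% fetal bovine serum, with some parental wells treated identically. Daughter plates will switch to serum-free medium at least one day before imaging, to limit serum signalling. Dilutions will not exceed each clone's measured fold expansion. Since the evidence comes from one laboratory, I will log cumulative doublings throughout.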